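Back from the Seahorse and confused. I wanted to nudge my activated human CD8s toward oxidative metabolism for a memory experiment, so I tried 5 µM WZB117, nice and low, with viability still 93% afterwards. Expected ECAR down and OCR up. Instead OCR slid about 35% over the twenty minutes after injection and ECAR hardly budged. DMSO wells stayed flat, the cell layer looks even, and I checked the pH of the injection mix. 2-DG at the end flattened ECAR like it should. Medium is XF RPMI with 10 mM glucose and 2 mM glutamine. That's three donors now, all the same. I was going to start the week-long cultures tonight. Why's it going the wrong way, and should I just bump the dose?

Don't bump the dose, and don't start the WZB117 cultures tonight. The likeliest explanation is off-target inhibition of mitochondrial respiration. In activated human CD4s, WZB117 can lower OCR at low micromolar doses, far below those that fully block glycolysis, so there may be no selective dose. This doesn't hold everywhere, so confirm it in your CD8s with the plate below. A useful glucose transport block should lower ECAR, and your 2-DG response shows that you could have detected that. More drug will probably suppress respiration further, and 93% viability is little reassurance because activated T cells can survive on glycolysis.

Less likely, the drug is reducing ATP demand, or partly blocking transport while also hitting mitochondria, which could explain why ECAR didn't rise to compensate. The cells may also already be near their glycolytic ceiling.

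One plate should sort this out. Inject DMSO or WZB117 at 1, 2.5, 5 and 10 µM, in your usual medium and in glucose-free medium, both with glutamine and 1 mM pyruvate. Record for about 25 minutes, then follow with oligomycin (1.5 µM), FCCP (titrated around 1 µM) and rotenone plus antimycin A (0.5 µM each). If OCR still falls without glucose, glucose transport isn't the cause. Failure to recover with FCCP points to the respiratory chain or substrate oxidation, while recovery points to ATP synthesis or demand. If oligomycin raises ECAR in vehicle wells but not treated wells, there may be a partial transport block too. Unless a dose clearly lowers ECAR while sparing OCR and viability across donors, drop WZB117 for this experiment.

If the cells are ready tonight, use 2-DG, which can favor CD8 memory, particularly in mouse cells. Try 0.5, 1 and 2 mM and replenish it at each feed, watching expansion because it also affects glycosylation. I'd run an IL-7 plus IL-15 arm (5 to 10 ng/mL each) alongside your usual IL-2 control, as that is the safer route if you mainly need memory-like cells. Rapamycin at around 20 nM is a fallback if 2-DG disappoints.

Check lactate per cell at 48 hours so you can drop ineffective doses early, then assess CCR7, CD62L, TCF1 and spare respiratory capacity on day seven. Freeze spare cells from each donor tonight so that any repeat stays matched.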